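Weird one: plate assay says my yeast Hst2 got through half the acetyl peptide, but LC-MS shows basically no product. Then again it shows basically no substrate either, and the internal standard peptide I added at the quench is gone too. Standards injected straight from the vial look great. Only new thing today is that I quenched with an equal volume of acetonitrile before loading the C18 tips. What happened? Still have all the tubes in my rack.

Your peptides almost certainly went straight through the C18 tips. An equal volume of acetonitrile makes the sample 50% organic, which is normally what you elute with. Losing the internal standard points to the cleanup, and the good direct injections clear the instrument.

The peptides should still be in the flow-through, or in the original tubes if you pipetted up and down, so keep those and the washes. Take one sample, combine its leftover liquid and first wash, and SpeedVac it to near dryness. Redissolve in 20 to 50 µL of 0.1% TFA and check that the pH is below 3. Wet a fresh tip with acetonitrile, equilibrate with 0.1% TFA, load, wash, and elute in 50 to 60% acetonitrile with 0.1% formic acid. Dilute or dry that before injection as usual. If the internal standard returns, process the rest.

Without a SpeedVac, dilute at least tenfold with 0.1% TFA, or twentyfold for a short, hydrophilic peptide, and load in several passes. If the standard is still missing, put some in 0.1% TFA through a fresh tip to test the tips themselves.

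Next time, quench with TFA to 0.5 to 1% final. Today's LC-MS says nothing yet about the plate's 50% conversion. When you compare them, take an equimolar substrate and product mix through the same cleanup, since the deacetylated peptide may be retained less well.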